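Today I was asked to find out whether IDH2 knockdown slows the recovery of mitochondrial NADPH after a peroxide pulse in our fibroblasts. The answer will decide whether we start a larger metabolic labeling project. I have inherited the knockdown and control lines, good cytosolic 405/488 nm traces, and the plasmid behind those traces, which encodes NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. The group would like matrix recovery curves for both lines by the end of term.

Most people would add a presequence to the existing plasmid and start recording. But that 45-residue linker can prevent mitochondrial accumulation even though it works in the cytosol. I could end up comparing cytosolic recovery curves and wrongly concluding that IDH2 does nothing for the matrix. Linker length has to be my first design decision.

First, I will build the ordinary human COX8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. At that length the sensor reaches mitochondria and keeps its NADPH response.

Second, I will order the 45-residue version with the same presequence. The support for shortening is qualitative, from one sensor and two linkers, with no known mechanism and no separation of length from sequence, so I want to see both in our cells. Stronger presequences and different linker compositions are untested and can wait.

Third, I will image both against a mitochondrial marker in each line. A diffuse glow would point to targeting, whereas darkness could also mean poor expression or degradation. Since our claim concerns the matrix, I will add protease protection.

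Fourth, I need to show that the localized variant senses NADPH. I will titrate the purified dimer, because the monomer is unresponsive, and perturb NADPH supply in cells independently of the knockdown. My inactive control will have the same linker, with all four NTRC active-site cysteines changed to serines. It too will respond to peroxide and dithiothreitol, so those responses alone prove nothing about sensing.

Fifth, I will calibrate the 405/488 nm ratio by full reduction and oxidation within the mitochondria. Each run will include time-matched untreated cells, because oxidative drift in nutrient-poor buffer could resemble slow recovery.

Only then will I compare the two lines and advise on the labeling project.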